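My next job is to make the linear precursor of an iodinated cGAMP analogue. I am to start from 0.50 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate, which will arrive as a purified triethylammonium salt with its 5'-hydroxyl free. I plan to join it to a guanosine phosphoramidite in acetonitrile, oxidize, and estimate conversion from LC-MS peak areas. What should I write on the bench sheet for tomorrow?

My reflex would be to dry the salt, add pyridinium trifluoroacetate and put in the amidite, since there is no DMT group to take off. That would waste both building blocks. This salt dissolves badly in acetonitrile and couples badly, and I could not save the reaction with more pyridinium trifluoroacetate or a switch to ethylthiotetrazole.

What it needs is the dichloroacetic acid and pyridine sequence I would use if it were still tritylated. After that, it dissolves better and gives a usable coupling with no activator added. The gain likely comes from solubility, with residual pyridinium dichloroacetate probably activating the amidite. Since the sequence might instead be dealing with base and water left from purification, I won't rely on a co-solvent as a shortcut.

The thing to underline is that the residue goes forward unwashed. I should also have the dry amidite solution ready by the last evaporation. For 0.50 mmol, my sheet will read as follows.

1. I dissolve the salt in 6 mL of dichloromethane and add 90 µL of water (10 equivalents).
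2. I add about 4.5 mmol of dichloroacetic acid (9 equivalents) as a 6% solution in dichloromethane and stir for 10 minutes.
3. I quench with about 0.73 mL of pyridine (18 equivalents), strip the solvent, and co-evaporate three times with anhydrous acetonitrile.
4. I take up the residue in 1.25 mL of anhydrous acetonitrile, about 0.4 M, and make sure it has dissolved.
5. I add 0.65 mmol of guanosine amidite in enough anhydrous acetonitrile to reach about 5 mL in total, then stir for 10 minutes at room temperature with no added activator.
6. I oxidize with 1.5 mmol of tert-butyl hydroperoxide for 30 minutes, pull my LC-MS sample, and carry the dimer forward.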